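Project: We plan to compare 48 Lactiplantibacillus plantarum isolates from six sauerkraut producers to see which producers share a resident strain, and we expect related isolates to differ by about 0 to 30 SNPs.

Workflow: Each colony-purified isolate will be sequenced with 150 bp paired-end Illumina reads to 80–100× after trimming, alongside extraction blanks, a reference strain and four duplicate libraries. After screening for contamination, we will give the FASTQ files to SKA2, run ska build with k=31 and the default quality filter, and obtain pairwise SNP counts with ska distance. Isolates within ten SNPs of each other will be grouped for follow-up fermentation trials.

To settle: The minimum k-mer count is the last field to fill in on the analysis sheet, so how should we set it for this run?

Our depth leaves a wide gap between real k-mers and sequencing errors. A 150 bp read contains 120 k-mers of length 31, so 80 to 100× read coverage gives about 64 to 80 observations of a typical chromosomal k-mer. Shortened reads and the quality filter will lower that, but we should still have several dozen. A particular random error will usually appear only once or twice.

The cutoff needs to fall within that gap. If it is too low, errors enter as spurious k-mers or make good positions ambiguous. If it is too high, we lose real k-mers in thinly covered regions, and because SNPs are counted where both isolates retain the split k-mer, pairs could look closer than they are. A count of five is above nearly all random errors and far below our expected coverage. The moderate GC content of L. plantarum also gives us little reason to expect widespread coverage troughs.

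We would have more to worry about if a library held two strains, since the rarer one's alleles could hover around the cutoff and pass in some places but not others. However, we are sequencing purified colonies and screening for contamination, with blanks alongside. Trace carryover from another library should contribute well under five copies of a chromosomal k-mer. A variant arising during the short culture might occasionally pass, but it would appear alongside the majority base as an ambiguous call, and we would not expect enough of these to shift the groups. Plasmids may differ in copy number, but stably carried ones should clear five easily, and a missing plasmid produces unmatched k-mers, which are reported separately from SNPs.

Our ten-SNP boundary does require very little technical noise, and the four duplicate libraries already test that. We expect them to differ from their partners by zero SNPs or very nearly so.

We can be confident that the usual setting suits this run. We should enter five, the SKA2 default, and use it for every library.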